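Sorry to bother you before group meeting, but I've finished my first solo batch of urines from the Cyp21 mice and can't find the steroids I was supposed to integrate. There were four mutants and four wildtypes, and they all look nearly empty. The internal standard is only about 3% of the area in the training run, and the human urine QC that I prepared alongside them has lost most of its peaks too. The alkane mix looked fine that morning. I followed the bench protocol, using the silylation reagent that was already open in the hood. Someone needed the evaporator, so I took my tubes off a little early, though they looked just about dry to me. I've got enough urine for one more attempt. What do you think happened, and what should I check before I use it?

It's no bother. The silylation most likely failed, because of water left in the tubes, reagent that had taken up moisture, or both. Losing the internal standard and human QC too points to the prep, so this says nothing about your mice. Alkanes need no derivatization, which is why they could still look fine.

Keep the urine frozen and save your vials, as they may be recoverable. First, derivatize two thoroughly dried portions of steroid standard, one with the old reagent and one with a new ampoule. If only the new one works, the old reagent was bad. If both work, damp tubes are the likely cause. If neither works, check the heating block, the methoxyamine and pyridine if you use them, and the acquisition method, then change the liner, since a dirty one can lose steroids while passing alkanes.

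Next, try rescuing the human QC. Dry it completely under nitrogen, add fresh reagent, and repeat the heating and any cleanup. If the peaks return, do the same for the mouse extracts, treating the results as provisional. This may not restore ketosteroids if an earlier methoxime step also failed. If nothing returns, check when your internal standard goes in. If it's before extraction, a wrong solvent or discarded eluate could also explain the loss, so compare QC spiked before and after extraction.

Before using the last urine, take a fresh QC and a blank through the whole protocol, and go ahead only when the QC resembles the training run. Dry the tubes until no film or droplet remains, then give them another ten minutes. A little absolute ethanol, fully evaporated, helps remove stubborn water. Cap them promptly, and if someone needs the evaporator, freeze them and finish drying later. Running two mutants and two wildtypes first protects the other half.

For group meeting, you can say that the controls caught a probable derivatization failure and you're confirming it before repeating. It's a very common first-batch problem.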